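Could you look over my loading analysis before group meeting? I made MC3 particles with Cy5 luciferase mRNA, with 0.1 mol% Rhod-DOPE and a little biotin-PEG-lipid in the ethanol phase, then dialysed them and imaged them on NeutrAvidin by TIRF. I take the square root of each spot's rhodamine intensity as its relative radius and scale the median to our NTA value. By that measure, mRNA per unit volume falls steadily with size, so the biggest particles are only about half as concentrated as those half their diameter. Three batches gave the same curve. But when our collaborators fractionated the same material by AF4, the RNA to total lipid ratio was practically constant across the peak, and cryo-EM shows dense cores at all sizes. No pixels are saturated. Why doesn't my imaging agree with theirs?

Your size conversion is the likely culprit. The square root assumes rhodamine scales with surface area, but Rhod-DOPE premixed into MC3 particles tends to scale with volume, probably because it is anionic and gets drawn inside with the mRNA by cationic MC3 during acidic mixing. Your calculated volume then grows as intensity to the power 1.5, so constant loading appears to halve whenever apparent diameter doubles, exactly as you found.

Plot background-subtracted Cy5 against rhodamine on log-log axes. At constant loading, a surface label gives a slope of 1.5 and a volume label gives 1. Your trend implies about 1, consistent with AF4 and cryo-EM.

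Recalculate with the cube root, then check it independently by seeing which conversion better matches the width of your cryo-EM size distribution, or by imaging AF4 fractions of known size. For group meeting, show Cy5/rhodamine against rhodamine intensity, which should be nearly flat. If you later need to measure area, use a labelled PEG-lipid.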